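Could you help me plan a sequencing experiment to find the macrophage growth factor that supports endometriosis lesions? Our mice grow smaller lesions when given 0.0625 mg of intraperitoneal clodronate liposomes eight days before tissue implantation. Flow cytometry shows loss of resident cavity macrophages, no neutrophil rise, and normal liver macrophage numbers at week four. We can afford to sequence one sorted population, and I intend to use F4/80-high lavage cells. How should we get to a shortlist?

Establish that those cells explain the smaller lesions before spending the budget. Your dose avoids overt neutrophilia, but enough enters the blood to eliminate most Kupffer cells overnight. Monocytes replace them, so your week-four counts cannot show that the liver was spared. Omental macrophages may be partly lost as well, though that is less certain.

1. Examine lavage, liver and omentum against controls at 24 hours, implantation and week four.
2. Count liver cells that are F4/80-high and CD11b-intermediate, and only afterwards score TIM4, which new arrivals initially lack. Score omental TIM4 separately in CD102-positive and CD102-negative cells.
3. Use fate mapping to confirm origin at late times, since recruits can gain TIM4.
4. Give a depleted group 100,000–200,000 purified congenic cavity macrophages on day eight. Measure lesions and locate the donor cells, including in omentum.

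If lesion growth returns, sequence cavity macrophages from lesion-bearing and sham mice, and shortlist induced secreted factors. If it does not, the responsible population remains unidentified, and sequencing lavage alone could miss your factor.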